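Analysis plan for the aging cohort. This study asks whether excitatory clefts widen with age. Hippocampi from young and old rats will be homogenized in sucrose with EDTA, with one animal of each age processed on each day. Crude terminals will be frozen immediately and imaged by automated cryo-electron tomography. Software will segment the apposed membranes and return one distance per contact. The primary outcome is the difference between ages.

A reader blinded to age will inspect whole volumes and score each postsynaptic membrane as sealed, open or uncertain. Ages will be compared within classes, using animal means. Sealed contacts will be primary, provided they match an intact reference. Open patches can sit near 40 nm despite preserved densities, whereas sealed compartments remain near native spacing, around 32 nm. With open fraction f, a pooled mean approximates 32 + 8f nm, so tissue that tears more readily could imitate aging. Because this widening is not firmly established, we will estimate it within every animal.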